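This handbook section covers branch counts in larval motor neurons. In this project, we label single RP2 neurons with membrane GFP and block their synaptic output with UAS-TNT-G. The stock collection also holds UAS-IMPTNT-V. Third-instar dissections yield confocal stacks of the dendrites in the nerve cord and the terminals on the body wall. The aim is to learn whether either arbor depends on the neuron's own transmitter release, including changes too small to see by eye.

1. Always cross a reporter-only group alongside IMPTNT-V and TNT-G, matching driver, reporter and background. IMPTNT-V may retain activity and can shift branching slightly, so using it as the sole reference can conceal a small phenotype.

2. Drop regions before dropping genotypes. One control defines normal branching, and the other accounts for transgene expression.

3. Score dendrites and terminals separately, and check GFP brightness. Opposing changes cancel when pooled, and faint labeling hides branches.

4. Record TNT-G minus reporter-only, IMPTNT-V minus reporter-only, and TNT-G minus IMPTNT-V, with confidence intervals. These give the whole change, the control's contribution and the active toxin's extra effect.

5. Accept IMPTNT-V as neutral only if the second interval excludes shifts that matter. Its effect is poorly documented, so RP2 needs its own check. An intermediate control may shrink the apparent phenotype, while equal shifts in both lines leave the cause unresolved.

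6. Confirm with Kir2.1 before claiming activity dependence, because disrupted vesicle trafficking could affect growth directly.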